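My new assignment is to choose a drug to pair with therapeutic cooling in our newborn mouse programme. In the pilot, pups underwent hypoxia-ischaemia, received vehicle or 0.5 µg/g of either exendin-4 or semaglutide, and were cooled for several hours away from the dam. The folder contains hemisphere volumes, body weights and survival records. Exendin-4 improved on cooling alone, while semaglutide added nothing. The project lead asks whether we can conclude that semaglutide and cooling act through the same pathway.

A quick yes would mistake an absence of net benefit for an absence of additional protection. Semaglutide at this dose can leave injured pups hypoglycaemic from the first half hour through the following day, and can kill some, whereas exendin-4 at that dose need not disturb glucose. Our pups also went hours without milk. Semaglutide could be saving tissue that low glucose then destroys, and hemisphere volumes would never reveal it.

My priority is therefore to measure blood glucose under our actual conditions, in injured, cooled pups from every arm. I will sample before the injection and at 0.5, 2 and 24 hours. Meanwhile, I will sort the existing deaths by treatment. If anyone entered them as total tissue loss, I will show the survivors' results alongside that analysis.

Any drop gets oral glucose, initially 2 mg/g, followed by further readings to guide top-ups. I will also abandon the shared dose and titrate the drugs individually. For long-acting semaglutide, that means one injection at levels from about 0.1 to 0.5 µg/g. An acceptable dose must add protection while keeping glucose normal and mortality no higher than in controls.

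For the retest, all pups will be cooled and given vehicle, the pilot dose or a reduced dose, with half of each group assigned glucose. If feeding glucose lets the pilot dose outperform vehicle with glucose, masking becomes a much better explanation than a shared pathway.

Temperature recording must continue after rewarming and reunion with the dam, or I might credit the drug for simply extending the cooling. I will also collect a few brains at 30 minutes for cAMP, an indirect check on engagement, before anyone blames delivery.

I should be candid that masking is likely rather than established, and that doses drawn from one strain may not carry over to our cooled animals. Normal glucose readings would send me to exposure, timing and statistical power. For now, semaglutide stays on the shortlist.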